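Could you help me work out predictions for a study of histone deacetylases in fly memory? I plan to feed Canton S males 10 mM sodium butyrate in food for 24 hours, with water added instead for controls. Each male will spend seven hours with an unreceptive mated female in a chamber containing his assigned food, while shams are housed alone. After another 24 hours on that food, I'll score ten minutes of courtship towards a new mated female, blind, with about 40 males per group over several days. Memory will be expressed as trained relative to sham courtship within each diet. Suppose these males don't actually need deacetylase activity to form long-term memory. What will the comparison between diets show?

Your prediction depends on whether butyrate can change the memory score by some route other than blocking a deacetylase that memory requires. It is also a metabolic fuel and has an odour, so it could in principle alter feeding, arousal or courtship. However, 10 mM in food is a modest dose for a fly, internal levels will probably be lower, and the added sodium is small. Your shams get the same diet for the same time, so a general change in courtship vigour largely divides out. To mislead you, a side effect would have to alter learning specifically, or depress courtship so much that males barely experience rejection or have no room to show suppression. That is possible, but nothing here makes it the likely outcome, and your raw sham scores would reveal a large depression.

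The trainer female also sits on the assigned food, so you might wonder whether she becomes a different teacher. But her rejection behaviour and aversive pheromones follow from mating, and seven hours on this food is unlikely to undo either. Training would have to weaken substantially over a long session with many rejections, so I wouldn't expect this to matter.

On your assumption, you should see about the same long-term memory on both diets. Trained males should court less than their own shams, giving trained-to-sham ratios below one and similar to each other, with no appreciable interaction between diet and training. Test that interaction directly and report its confidence interval, since about 40 males per group can leave small differences unresolved. This result would fit deacetylase activity being dispensable, although arguing back from it to that conclusion would also need evidence that the feeding raised histone acetylation in the head.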